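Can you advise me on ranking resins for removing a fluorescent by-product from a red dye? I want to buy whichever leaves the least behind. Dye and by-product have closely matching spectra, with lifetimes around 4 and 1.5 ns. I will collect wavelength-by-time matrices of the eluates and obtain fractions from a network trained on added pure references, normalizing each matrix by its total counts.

That normalization can hide a minor component despite excellent synthetic validation, making a poor resin look clean. After summing your references, drop the dim channels and scale each remaining decay to a height of 1. Process eluates identically. Both problem and fix are known only from aqueous, elastin-rich flavin mixtures on one spectrometer, so compare both normalizations, with and without dim channels, on three to five known blends, from slightly contaminated to mostly by-product. Confirm on a fresh blend. Rank the resins with the corrected network unless your original proves accurate across that range.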